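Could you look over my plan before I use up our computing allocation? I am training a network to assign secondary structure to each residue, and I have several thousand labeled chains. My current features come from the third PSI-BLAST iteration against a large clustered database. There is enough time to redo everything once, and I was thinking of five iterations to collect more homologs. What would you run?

I would spend the allocation on two iterations and keep the profile from each. Going to five will probably lower your accuracy, perhaps by another point. The extra homologs are increasingly distant, and their helices and strands need not match your query's. Combining the two earliest profiles may instead gain you a point or two.

1. Pilot a handful of full sequences using `-num_iterations 2 -save_each_pssm -save_pssm_after_last_round` and `-out_ascii_pssm`, with a hit limit in the thousands. Make sure you get two profiles before submitting the rest.
2. When a search converges early, let its first profile fill both slots.
3. Feed the network all 40 raw log-odds values per residue, along with the one-hot sequence.
4. Keep your old features as a baseline, because other groups' experience is mixed. Compare them with the pair and with each early round on validation data, repeating across seeds and bootstrapping over chains.
5. Score the winner once on test chains sharing under 25% identity with anything used in development.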